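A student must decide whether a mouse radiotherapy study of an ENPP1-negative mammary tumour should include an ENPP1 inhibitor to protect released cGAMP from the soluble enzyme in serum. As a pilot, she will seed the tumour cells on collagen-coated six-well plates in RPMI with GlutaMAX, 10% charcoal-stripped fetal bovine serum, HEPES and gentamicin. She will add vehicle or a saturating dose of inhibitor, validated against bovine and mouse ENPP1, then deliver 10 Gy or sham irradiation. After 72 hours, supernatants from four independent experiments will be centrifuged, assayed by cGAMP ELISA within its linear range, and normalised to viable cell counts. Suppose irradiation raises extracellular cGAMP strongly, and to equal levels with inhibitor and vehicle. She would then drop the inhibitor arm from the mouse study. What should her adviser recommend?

Equal cGAMP levels with and without inhibitor would suggest that little ENPP1-dependent degradation occurred in these wells. Whether that says anything about a mouse depends on why there was so little.

Several explanations can reasonably be set aside. The inhibitor is saturating and validated against the bovine enzyme, so a species mismatch is unlikely. The ELISA is within its linear range, so a ceiling is not hiding a difference. Normalising to viable cells can exaggerate the radiation effect, because irradiation reduces the denominator, but it should affect the inhibitor and vehicle wells similarly.

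The source of the enzyme matters much more. Since the tumour cells lack ENPP1, the inhibitor's only target is whatever the serum supplies. Ordinary fetal bovine serum can degrade cGAMP, and 72 hours would give even modest activity time to show. However, this serum has been charcoal-stripped, a process that can alter protein and metal content as well as removing steroids, and that sometimes includes heating. ENPP1 needs zinc and calcium, and RPMI supplies no added zinc. I cannot say that this lot is inactive, but nothing in the pilot demonstrates that it is active, and validating the inhibitor does not answer that question. If the medium cannot degrade cGAMP, equal levels are expected however useful the drug might be in an animal.

Even active serum at 10% would be a limited substitute for a tumour's surroundings. The mouse continually supplies soluble enzyme, and stromal and immune cells can carry ENPP1 when the cancer cells do not.

Her adviser should recommend keeping the inhibitor arm. Before interpreting the pilot, she should add a comparable concentration of cGAMP to her exact cell-free medium and to fresh mouse serum, then follow its loss with and without inhibitor. Stability in her medium alongside preventable loss in mouse serum would show that the pilot lacked the relevant activity. I am confident that dropping the arm on this evidence risks missing a real benefit.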